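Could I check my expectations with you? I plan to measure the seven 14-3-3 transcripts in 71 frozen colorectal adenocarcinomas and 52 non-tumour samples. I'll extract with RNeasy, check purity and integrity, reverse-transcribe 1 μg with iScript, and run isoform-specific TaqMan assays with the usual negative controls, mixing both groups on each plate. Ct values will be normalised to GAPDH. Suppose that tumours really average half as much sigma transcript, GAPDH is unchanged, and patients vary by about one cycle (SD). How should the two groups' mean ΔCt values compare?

The tumours' mean ΔCt should be about one cycle higher than the non-tumour mean, taking ΔCt as sigma Ct minus GAPDH Ct, and you should detect that comfortably.

With near-perfect amplification, half as much template needs one extra doubling to reach threshold. GAPDH is unchanged, so that whole cycle carries into ΔCt. If the non-tumour samples averaged 6, for example, the tumours would average about 7, giving a ΔΔCt of +1 and a relative expression of 0.5. At 90% efficiency, the shift would be about 1.08 cycles, which is practically the same.

For precision, an SD of one cycle gives a standard error for the difference of √(1/71 + 1/52), or about 0.18 cycles. Your expected shift is more than five times that.

Could variation between reverse transcription and PCR reactions blur a mere twofold change, or manufacture one? Sigma and GAPDH are measured from the same cDNA, so much of the variation in input and yield cancels. Suppose roughly 0.3 cycles of technical scatter remains, on top of the patient variation. Independent variances add, so the SD rises from 1.00 to about 1.04, and the standard error to about 0.19. To create a false difference, the error would have to track tissue type, and you are processing both groups alike, checking RNA integrity and mixing them on every plate. Technical variation is too small to alter the result here.

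Individual values will overlap considerably, since the shift is only one SD, and plenty of tumours will sit within the non-tumour range. The means will still separate clearly. Run the statistics on the ΔCt values and expect a difference near one cycle, with a 95% confidence interval of roughly 0.6 to 1.4, corresponding to about 40–65% of non-tumour expression.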